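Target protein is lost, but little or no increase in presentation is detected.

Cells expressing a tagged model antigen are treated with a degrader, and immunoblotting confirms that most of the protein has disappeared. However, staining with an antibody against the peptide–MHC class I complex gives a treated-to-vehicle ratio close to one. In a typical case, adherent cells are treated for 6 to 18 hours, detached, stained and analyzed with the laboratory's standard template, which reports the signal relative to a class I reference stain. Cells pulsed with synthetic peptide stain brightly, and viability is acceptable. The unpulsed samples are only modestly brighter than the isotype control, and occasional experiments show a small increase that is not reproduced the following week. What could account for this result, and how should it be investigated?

Check the template first, because it may be cancelling a real increase and this needs no new experiment. Class I needs peptide to reach the surface and remain stable, so degrading an abundant antigen with a strong epitope can raise the total of the presenting allotype. Dividing by that total shrinks the apparent induction. This does not happen in every system, so compare the raw medians for each stain separately.

Timing is the next possibility. Degrading the existing pool gives a burst of peptide, after which supply is limited by synthesis. Presentation can peak near two hours, so late samples may miss it.

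The complexes may also be near the antibody's detection limit. Peptide pulsing loads far more than endogenous processing does, so bright pulsed cells do not establish adequate sensitivity. A signal barely above isotype would also explain the sporadic increases. Finally, the epitope may be poorly processed or already supplied mainly by newly synthesized protein.

Next, sample at 0, 0.5, 2, 4, 6 and 18 hours in triplicate, using a PE or APC conjugate and subtracting treated antigen-negative cells as background. Stain the presenting allotype and a non-presenting one, such as Db for a Kb epitope, and report each separately. A rise confined to the presenting allotype in antigen-expressing cells supports increased peptide supply. Include a peptide titration to establish sensitivity, and an epitope minigene as a positive control. Run a parallel set pretreated with interferon gamma for 24 hours to boost processing. A brief mild acid strip before dosing removes existing complexes and makes new presentation easier to see.

If staining remains marginal, use a cognate T cell reporter with briefly fixed targets, or targeted immunopeptidomics. A flat result across the time course in a sensitive, unsaturated assay would suggest that degradation adds little presentation of this epitope.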